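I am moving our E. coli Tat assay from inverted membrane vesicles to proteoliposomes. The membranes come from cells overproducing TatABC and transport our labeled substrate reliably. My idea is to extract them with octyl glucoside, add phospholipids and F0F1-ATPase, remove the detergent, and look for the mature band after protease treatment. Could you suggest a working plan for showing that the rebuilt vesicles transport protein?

Your extract will probably yield inactive vesicles, however good the starting membranes are. Intact membranes contain MPIase, a glycolipid needed for Tat transport, but too little carries through reconstitution, probably because of its hydrophilic glycan. Octyl glucoside itself is fine.

Get purified E. coli MPIase before starting, and leave cdsA under native control in your source strain so that MPIase can rise with TatABC production. Form proteoliposomes as you propose, titrating the extract. Then mix them 4:1, on a phospholipid basis, with liposomes bearing 25% each of MPIase and dioleoylglycerol. Three freeze-thaw-sonication cycles fuse them, leaving roughly 5% of each. Finish with extrusion through 0.4 µm pores.

Change your readout too. Leader peptidase is probably diluted, so successful transport may produce no mature band. Quantify all protected substrate, uncleaved precursor included, as a loading-corrected fraction of input.

Expect modest activity, around that of your inverted vesicles. Because support comes from a single laboratory, verify the effect against dioleoylglycerol-only donors. Protection should also disappear with an uncoupler, a twin-lysine substrate, or detergent in the digest.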